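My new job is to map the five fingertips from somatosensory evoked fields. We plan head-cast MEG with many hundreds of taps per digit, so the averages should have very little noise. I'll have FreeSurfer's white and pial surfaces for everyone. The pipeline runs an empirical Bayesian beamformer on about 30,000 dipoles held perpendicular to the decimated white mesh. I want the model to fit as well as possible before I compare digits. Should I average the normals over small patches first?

I should use white-to-pial link vectors instead. For clean visual and motor responses recorded and inverted this way, patch-averaged or full-resolution white normals barely change fit, whereas links improve it in almost everybody, perhaps by tracking cortical columns. I expect touch responses to behave similarly, though I can't promise sharper maps.

I'll thin the pial mesh by deleting vertices, keep the same white vertices and copy the triangles, preserving every pair. Each source will sit at white position w and point toward its pial partner p, along (p − w)/‖p − w‖. Then I'll recompute the lead fields and invert each digit.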